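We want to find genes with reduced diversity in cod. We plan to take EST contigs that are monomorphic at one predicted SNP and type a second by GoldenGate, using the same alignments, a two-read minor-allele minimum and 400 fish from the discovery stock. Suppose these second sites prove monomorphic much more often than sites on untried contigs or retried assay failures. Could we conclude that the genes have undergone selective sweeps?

Inadequate sampling would be the standard objection, but 400 fish from the discovery stock dispose of it. The difficulty is that your confirmation shares its origin with the observation it is meant to confirm. Two predictions from one flawed record can both be false for a single reason.

Two error-laden reads, or reads from a rare haplotype, may generate both SNPs on a contig. Selecting on the first monomorphic result probably enriches for such alignments, which you would then mistake for swept genes.

So no, the pattern is expected without selection. Monomorphism carries over strongly between a contig's predicted SNPs, while assay failure barely does. On limited evidence, expect about half of your working second assays to be monomorphic, against roughly a quarter on untried or failed contigs. To measure diversity, resequence those genes from genomic DNA. To obtain markers, use untried and failed contigs first, as they should yield about 1.5 times as many per assay.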